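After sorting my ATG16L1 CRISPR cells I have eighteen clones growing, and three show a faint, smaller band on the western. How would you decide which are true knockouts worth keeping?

I would keep clones with every allele disrupted, no protein and no LC3 lipidation. Set those three aside, as a smaller band absent from parental cells suggests exon skipping or a downstream start, which can leave activity.

1. Freeze everything now.
2. Sequence a PCR product spanning the cut in the band-free clones. Use ICE or TIDE to find those with only frameshifts, or amplicon sequencing for messy traces.
3. Reblot with an antibody against another region, using a long exposure.
4. Starve for two hours with 100 nM bafilomycin, alongside parental cells. True knockouts show no LC3-II and usually raised basal p62. This also tests the doubtful three if you run short.

Keep three independent clones, and confirm that re-expressing ATG16L1 restores LC3-II.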